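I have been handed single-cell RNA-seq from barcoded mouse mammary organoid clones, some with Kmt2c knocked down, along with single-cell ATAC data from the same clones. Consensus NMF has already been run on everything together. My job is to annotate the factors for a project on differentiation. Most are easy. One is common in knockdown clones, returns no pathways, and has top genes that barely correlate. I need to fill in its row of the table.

Writing "residual" could erase the main effect of the knockdown, and inventing a cell type would imply a uniformity I haven't shown. If each cell loosens different genes, NMF can pool those cells despite their differences.

So I need to know whether they resemble each other. I'll take the top 5% of cells with nonzero usage and compute their median pairwise correlation over the top 20 genes. For clones with at least 20 cells, I'll also get the Spearman correlation between median usage and dispersion, meaning median distance to the clone centroid in 30 principal components.

Neither number means much without a null. I'll permute each gene independently, refit at the same rank 30 times, and score those factors likewise, keeping the observed dispersions. A variability axis should show unusually low similarity and unusually strong tracking of dispersion, even among depth-matched knockdown cells.

Clone-level ATAC peak entropy rising with usage would be independent support. Another organoid line might reproduce these properties through different genes. The precedent is one regulator in pancreatic cancer lines, so if my checks disagree, I'll write "unresolved."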